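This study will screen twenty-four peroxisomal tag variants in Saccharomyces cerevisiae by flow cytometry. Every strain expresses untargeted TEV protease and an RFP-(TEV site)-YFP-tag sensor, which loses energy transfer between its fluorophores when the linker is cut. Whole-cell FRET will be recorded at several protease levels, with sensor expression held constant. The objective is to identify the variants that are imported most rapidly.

The primary outcome will be RFP location, because only RFP imported before cleavage reaches peroxisomes. Whole-cell FRET counts cuts anywhere, and protease carried inside on the sensor could conceal roughly tenfold differences.

At one protease level leaving both pools measurable, we will image confocally, segment on YFP, and calculate B, the background-subtracted peroxisomal-to-cytosolic ratio of mean RFP intensity. Variants will be ranked by f = Bv/(Bv + 1 − v), taking peroxisomal volume fraction v as approximately 0.0085.

Because protease entry is probable but unconfirmed, we will check whether variants tied on FRET separate by imaging.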